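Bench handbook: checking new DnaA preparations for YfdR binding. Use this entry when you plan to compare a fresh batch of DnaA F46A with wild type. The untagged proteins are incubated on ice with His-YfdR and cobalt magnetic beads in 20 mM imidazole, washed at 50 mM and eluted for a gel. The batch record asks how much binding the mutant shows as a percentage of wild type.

1. Give each binding tube 10 pmol of His-YfdR and 20 pmol of one DnaA preparation. Equal inputs are what make the lanes comparable.
2. Prepare a tube of each DnaA without YfdR, because DnaA sticks slightly to the beads.
3. Include YfdR on its own, so that any shift in its recovery is visible.
4. Convert both bands to pmol against purified standards, staying within the stain's linear range. Saturated bands conceal differences.
5. Subtract each preparation's no-YfdR value from its recovered DnaA, then calculate 100 × corrected mutant / corrected wild type.
6. Keep the YfdR band out of that calculation. Although it looks like a loading control, more YfdR comes back with wild-type DnaA, while F46A leaves it unchanged. The gain requires the Phe46-dependent interaction, though how that improves retention is unsettled. Dividing by this band would lower the wild-type score and flatter the mutant.
7. Aim for three independent pull-downs to show the scatter. Enter the percentage as relative DnaA recovery, and give YfdR recovery its own column.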